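How much can a disabled protein still do? I have been reading that pore mutants of ORAI calcium channels flatten the standard calcium entry assay, yet let cells go on producing calcium spikes. Deleting all three channel types soon stops the spikes. With the mutants, an undetected trickle probably keeps internal stores filled.

The yeast proteasome offers something similar. Its regulatory cap grips the core through short tails. Clip the last residue from the Rpt2 tail and the assembly still withstands a destabilising protein, possibly through remaining contacts. Remove all three docking residues and it weakens. In each case, the milder intervention passes for a complete one.

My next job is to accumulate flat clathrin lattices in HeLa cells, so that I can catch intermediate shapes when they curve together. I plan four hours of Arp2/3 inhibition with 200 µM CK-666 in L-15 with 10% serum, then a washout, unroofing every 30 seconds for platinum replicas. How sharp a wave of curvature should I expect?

I am treating time zero as a full stop, although inhibited Arp2/3 could be my trickling channel or clipped tail. In fact, branched actin stays abundant under CK-666 in 2–10% serum, for reasons still unsettled. I should expect a smaller backlog and a muted wave, with fewer intermediates to catch.

I will instead use 0.1% serum for about 18 hours, followed by the four-hour, 200 µM treatment in 0.1%. Release will be into warm L-15 with 10% serum. Vehicle controls get the same starvation and the same switch, since serum alone affects lattices. My time-zero coverslips must go straight into ice-cold buffer, because branches return within 30 seconds of warm washout. Before trusting the series, I will score those micrographs to confirm that most treated lattices lack branched actin while controls retain it.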